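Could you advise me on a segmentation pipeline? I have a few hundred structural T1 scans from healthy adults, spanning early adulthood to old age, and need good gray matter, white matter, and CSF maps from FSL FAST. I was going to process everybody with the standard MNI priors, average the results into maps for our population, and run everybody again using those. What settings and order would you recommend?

Change your first pass, because everything else inherits its errors. MNI priors can make FAST overlabel white matter and underlabel gray, even if you restrict them to initialization. Your average would look clean while preserving some of that bias.

1. Sort participants into five-year age groups, or decades if that leaves fewer than a few dozen per group. Either width works about equally well. Reserve some scans for manual labeling.
2. Correct the bias field, extract each brain, and run FAST in native space with no priors at all. Save the partial volume maps and look for repeated mistakes, such as lesions classified as gray matter.
3. Bring each group's scans to the same gray matter intensity, align them to MNI rigidly so that brain size is preserved, and average them.
4. Register the scans nonlinearly to that average and average again. Repeat with increasingly fine warps until the root mean square difference between consecutive templates stops falling.
5. Move each person's partial volume maps through their final transform. Take the group mean separately for each tissue.
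6. Register these means back to each group member and rerun FAST, giving the priors with `-A` and the transform with `-a`. Be sure to add `-P`. Otherwise they serve only as a starting point, and age matching may buy you little.
7. On the reserved scans, calculate Dice = 2|A∩B|/(|A|+|B|), with A the automatic mask and B the manual one. Do this separately for gray and white matter, examine signed volume differences, and score prior-free and MNI-seeded runs alongside.

Expect gray matter to improve over the prior-free baseline, although white matter may not. The evidence is limited and largely indirect for older people, so include some of your oldest participants in the check. If you later switch software or add patients, validate again.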